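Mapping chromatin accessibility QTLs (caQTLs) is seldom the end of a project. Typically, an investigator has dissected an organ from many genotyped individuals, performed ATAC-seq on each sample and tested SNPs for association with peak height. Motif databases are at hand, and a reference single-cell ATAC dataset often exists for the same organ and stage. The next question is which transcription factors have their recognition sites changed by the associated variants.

Each library sums chromatin from all the organ's cell types, so the resulting caQTLs reflect many regulatory programs. Widely active factors leave traces throughout the list. A specialized factor touches few peaks, and in a single overall test it is easily lost among unrelated caQTLs and motif matches that do nothing.

The remedy is to test one cell type's regions at a time. Define these from the single-cell reference, which need not share donors with the panel. Within each set, collect the caQTLs and the tested SNPs showing no association. **Both groups must lie inside the set**, since otherwise the cell type's characteristic motifs may appear enriched merely because they are common there.

Score both alleles, classify each SNP as altering or sparing each motif, and compare the groups with Fisher's exact test. Adjust for all motif and set pairs, expecting modest significance for specialized factors.

Retain the overall test to catch general factors and to judge what subdivision adds, as experience across tissues is limited. Treat hits as candidates until binding or perturbation experiments support them.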